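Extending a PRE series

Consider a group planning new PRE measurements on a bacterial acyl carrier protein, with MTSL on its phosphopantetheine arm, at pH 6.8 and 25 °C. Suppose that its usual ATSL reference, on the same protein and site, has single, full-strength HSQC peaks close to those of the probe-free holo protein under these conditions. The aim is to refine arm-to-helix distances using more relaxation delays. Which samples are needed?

The group needs an MTSL sample and its usual ATSL reference.

A separately labelled reference becomes unsuitable when the label itself alters the spectrum. This occurs on the arm of mACP9, where ATSL's acetylated head group divides several amide signals into pairs, among them those with the greatest PREs, without any anomaly in the mass. Reducing the MTSL sample with ascorbate solves the problem there, and is a sensible starting point for an unfamiliar protein.

What decides any particular case, however, is the comparison with probe-free protein at the working pH and temperature. Here the reference already has one peak per amide, at full intensity and near its original position. The new series changes neither protein, site nor conditions, so that comparison still applies.

The analysis is therefore routine. Both samples are freed of excess label, kept away from DTT and TCEP, and measured in the same buffer with the same delays. Each amide's decay is fitted, and its enhancement is calculated as Γ₂ = R₂(MTSL) − R₂(ATSL). The group should keep its reference and begin the series.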